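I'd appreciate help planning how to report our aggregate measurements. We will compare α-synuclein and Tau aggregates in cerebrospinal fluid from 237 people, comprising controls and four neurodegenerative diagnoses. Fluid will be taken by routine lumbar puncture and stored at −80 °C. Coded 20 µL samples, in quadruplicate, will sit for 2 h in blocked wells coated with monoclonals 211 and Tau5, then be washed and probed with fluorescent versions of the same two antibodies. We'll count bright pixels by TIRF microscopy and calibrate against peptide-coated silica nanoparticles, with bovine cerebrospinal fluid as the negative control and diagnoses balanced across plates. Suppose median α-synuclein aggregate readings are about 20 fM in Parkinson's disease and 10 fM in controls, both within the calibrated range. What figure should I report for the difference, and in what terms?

Let's start with 20 divided by 10, and follow the sample to see whether anything distorts that ratio.

First we have the needle, which can introduce red cells rich in α-synuclein. Most of that protein is monomeric, and a monomer held by 211 has no second site for fluorescent 211. Heavy contamination could compete for capture or add background, but to create a twofold difference in medians it would have to affect many samples, mainly in one group. That is unlikely with a shared collection procedure, and we can flag bloody taps.

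Next come the tubes, freezer and blocked wells. Plastic can adsorb scarce aggregates, and freezing and thawing can alter them. A common proportional loss cancels in our ratio, so we would need roughly twofold differential recovery to explain the result. With the same tubes and thaw history, we have no particular reason to expect that. The neighbouring Tau5 could capture mixed aggregates, but these still need α-synuclein to register with 211.

Then we reach the standards. A silica particle carries many accessible peptides, whereas native aggregates vary in size, epitope exposure and capture efficiency. They need not give the same number of bright pixels per particle, so our femtomolar values are equivalents of the standard. Larger aggregates could also contribute to a higher reading. Bovine fluid sets the blank but may miss some human background, which, if shared, would make our ratio somewhat conservative. These points limit the wording while leaving the measured difference intact.

We should report that the median α-synuclein aggregate reading was about twofold, or 100%, higher in Parkinson's disease than in controls: 20 versus 10 fM in silica nanoparticle equivalents. We would add interquartile ranges and a confidence interval for the ratio, and avoid presenting the values as absolute aggregate numbers or α-synuclein monomer concentrations.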